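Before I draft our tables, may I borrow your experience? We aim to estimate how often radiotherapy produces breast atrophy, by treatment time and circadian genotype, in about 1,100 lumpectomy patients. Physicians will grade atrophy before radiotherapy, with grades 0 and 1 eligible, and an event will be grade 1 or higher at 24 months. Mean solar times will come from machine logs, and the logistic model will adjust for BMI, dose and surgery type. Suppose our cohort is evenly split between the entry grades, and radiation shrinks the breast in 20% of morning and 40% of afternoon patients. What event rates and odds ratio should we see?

My first thought is that grade 1 atrophy at entry mostly reflects tissue removed at surgery. Including those patients would be manageable if you measured worsening, but your event is grade 1 or higher at 24 months, which half the cohort meets before receiving any radiation. Surgical volume loss rarely reverses, so that half is saturated near 100% whatever their treatment time or genotype. Some will be regraded to 0, but most would have to be for the problem to fade.

Take roughly 550 patients per time group, with 275 at each entry grade, and assume shrinkage raises the grade. In the morning, 275 count automatically and 20% of the other 275 add 55, giving 330 events. In the afternoon, 275 plus 110 gives 385. The 550 pre-existing cases swamp the 165 new ones, and further shrinkage in grade 1 patients goes unrecorded. Adjusting for BMI, dose and surgery type cannot recover a change that the endpoint never captured.

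You should therefore see event rates of about 60% in the morning and 70% in the afternoon, with an odds ratio near 1.56, although the true rates of 20% and 40% correspond to 2.67. Genotype effects would be diluted similarly. Before drafting the tables, redefine the event as an increase of at least one grade from baseline, so that patients entering at grade 1 must reach grade 2. Check this against an analysis of grade 0 entrants alone, which should return about 20%, 40% and 2.67.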